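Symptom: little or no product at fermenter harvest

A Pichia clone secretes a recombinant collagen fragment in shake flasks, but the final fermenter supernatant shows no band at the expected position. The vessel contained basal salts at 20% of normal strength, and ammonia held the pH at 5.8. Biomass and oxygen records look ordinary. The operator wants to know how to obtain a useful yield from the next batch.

The usual response is to blame expression and screen more clones, but an empty harvest lane cannot distinguish protein that was never made from protein that was destroyed. In diluted basal salts, proteolysis can set in suddenly and leave nothing. Put ammonium chloride into the next batch from the beginning, since even daily checks may come too late.

Most starting ammonium enters as ammonia neutralizes phosphoric acid. In mM, it is about 1.1 × phosphoric acid − KOH + ammonium from added salts. At 20% strength, that is around 70 mM, the nitrogen content of just 12 g/L dry cells. A steady pH does not prove that any remains.

1. For each liter, mix 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate and 0.8 g KOH into water, with the normal glycerol and trace salts.
2. **Add 5 to 6 g/L ammonium chloride, then set the pH with ammonia and inoculate.** Ammonium sulfate at 6 to 7 g/L supplies similar nitrogen but must be tested first.
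3. Expect initial conductivity to rise by about 12 mS/cm. Dilute or diafilter before ion exchange, and lower the dose only after a comparison confirms intact product.
4. Once glycerol feeding starts, assay ammonium and retain supernatant every few hours. Top up early if ammonium is running down. Use reducing gels, because disulfides can hold cleaved pieces together. A band that comes and goes indicates degradation.
5. Harvest when intact product is greatest. If breakdown continues with plentiful ammonium, try a shorter induction and less biomass.

This remedy comes from uncontrolled experience with a few related proteins, and starvation is only the suspected trigger. Some clipping may remain, so verify it with your own time course. Faster strains, inductions beyond a day or densities above about 55 g/L dry weight may need more nitrogen, phosphate, potassium and magnesium.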